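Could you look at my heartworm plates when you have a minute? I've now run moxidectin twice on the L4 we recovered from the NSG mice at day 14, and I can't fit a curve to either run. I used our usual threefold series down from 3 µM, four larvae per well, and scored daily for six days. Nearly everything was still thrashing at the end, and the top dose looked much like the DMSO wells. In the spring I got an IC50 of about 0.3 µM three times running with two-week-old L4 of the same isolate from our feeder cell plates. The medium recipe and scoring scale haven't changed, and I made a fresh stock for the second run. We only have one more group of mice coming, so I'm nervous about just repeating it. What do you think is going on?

Most likely your series stops far too low for these larvae. Mouse-grown L4 can need a hundred times more moxidectin or beyond, so expect an IC50 in the tens of micromolar, though that's a rough guide. Cultured L4 stay motile but are stunted and often moult incompletely, which probably makes them easier to paralyse. Moxidectin also prevents infection at exposures far below those that paralyse larvae in a dish, so thrashing doesn't imply resistance.

Two other causes are worth covering:

- Less drug may be reaching them, since moxidectin sticks to plastic and serum. Dilute in DMSO in glass, dose wells directly, and match spring's serum lot and feeder conditions if possible.
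- The powder may have degraded, which a fresh stock wouldn't fix. Check it on cultured L4 before using the mice.

Then time a cultured batch to match the last recovery, and run both side by side from one dilution series. Use 100, 60, 30, 10, 3 and 0.3 µM with matched DMSO, adding 1, 0.1 and 0.03 µM for the cultured larvae. Check the top doses for precipitation in complete medium beforehand. Include levamisole and heat-killed controls, though levamisole may leave mouse larvae moving too. If larvae are scarce, drop low doses before replicates.

If only the cultured larvae respond at low doses, it's the larval source. If neither does, suspect the drug or its delivery. Film the wells and measure larval length, since thrashing can hide subtler damage.

If the mouse larvae never reach 50% immotile, report the IC50 as above your highest soluble dose. For efficacy, dosing infected mice and counting recovered larvae is the better test.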